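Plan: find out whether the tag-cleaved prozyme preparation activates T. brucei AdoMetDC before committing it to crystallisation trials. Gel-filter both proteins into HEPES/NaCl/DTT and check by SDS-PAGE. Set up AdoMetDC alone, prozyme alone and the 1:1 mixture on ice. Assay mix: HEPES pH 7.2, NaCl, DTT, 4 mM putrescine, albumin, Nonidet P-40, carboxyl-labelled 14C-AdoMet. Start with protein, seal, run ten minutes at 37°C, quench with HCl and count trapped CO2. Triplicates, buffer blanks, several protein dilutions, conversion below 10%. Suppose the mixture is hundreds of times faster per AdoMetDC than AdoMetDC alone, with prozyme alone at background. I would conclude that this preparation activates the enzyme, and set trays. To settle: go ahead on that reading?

For that result to mislead you, something other than prozyme would have to increase CO2 release specifically in the mixture. Putrescine can stimulate trypanosomal AdoMetDC, but it is present at the same concentration in every reaction, so it may influence the size of the ratio without creating the effect. A second protein can also rescue a dilute enzyme from adsorption or oxidation, but albumin, Nonidet P-40 and DTT already provide that protection. Gel filtration into a common buffer makes small-molecule carryover an unlikely explanation.

A contaminating decarboxylase from the expression host should show up with prozyme alone, which is at background. Residual tag-cleaving protease is also an implausible activator, because AdoMetDC generates its pyruvoyl cofactor by self-cleavage, and ordinary proteolysis cannot produce that group. The HCl releases dissolved CO2 while leaving AdoMet nonvolatile, and any volatile label in the substrate stock would appear in the buffer blanks.

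The exact fold activation is less secure than its existence. AdoMetDC alone may count close to background, making the denominator uncertain, and the complex could partly dissociate on dilution or lag briefly while warming from ice. Dissociation would understate activation, however, and warming affects every arm. Your dilution series and low conversion also guard against a misleading rate. None of these effects plausibly produces a difference of hundreds of times, which is the scale expected when prozyme forms its heterodimer with the enzyme.

Activity cannot show that every prozyme molecule is folded or that the complex will crystallise, but you are claiming neither, and gel filtration with SDS-PAGE is a reasonable quality check for initial screens.

I would go ahead on that reading and set trays as planned. Given the result you describe, I would be very confident that this preparation activates AdoMetDC, with little risk that an assay artefact explains it.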